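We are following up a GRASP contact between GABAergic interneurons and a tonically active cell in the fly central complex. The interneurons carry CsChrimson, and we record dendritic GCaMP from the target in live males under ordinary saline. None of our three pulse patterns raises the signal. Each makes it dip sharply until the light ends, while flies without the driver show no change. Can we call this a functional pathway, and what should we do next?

Quantify the dip in your present saline and report a functional inhibitory pathway. Picrotoxin and CGP54626 help when background inhibition leaves an expected response invisible. Your target visibly responds, in the direction expected of GABAergic input, and those drugs would block the very receptors that probably carry the signal. Integrate ΔF/F from light onset to 1 s after offset, average within each male, and compare with the driverless flies using a Mann-Whitney test. Leave open whether the effect is monosynaptic.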